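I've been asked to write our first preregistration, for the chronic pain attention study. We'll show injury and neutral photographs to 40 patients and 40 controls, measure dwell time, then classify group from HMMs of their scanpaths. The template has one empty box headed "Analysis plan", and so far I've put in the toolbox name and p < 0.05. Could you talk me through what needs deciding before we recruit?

Decide first on one primary test per question. For dwell time, I'd use the group by image type interaction in a mixed model with participant and image random effects. Forty per group gives 80% power for about d = 0.63, so smaller biases could be missed.

For classification, specify the inputs, number of states (say two to four), restarts and classifier. List at least ten seeds and commit to reporting each, since random starting values can change significance. Hold out whole participants, keep all fitting and tuning inside training folds, and test balanced accuracy, averaged over seeds, against 1,000 label permutations (the same for every seed), with a dwell time classifier for comparison. Check that shuffled accuracy averages near 50%.

Then fix the regions of interest, time window, fixation definition, exclusions (such as trials missing over 25% of samples), stopping rule and Holm correction across both tests. Label everything else exploratory.

Before submitting, run the pipeline on simulated data to expose any decisions you've missed.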